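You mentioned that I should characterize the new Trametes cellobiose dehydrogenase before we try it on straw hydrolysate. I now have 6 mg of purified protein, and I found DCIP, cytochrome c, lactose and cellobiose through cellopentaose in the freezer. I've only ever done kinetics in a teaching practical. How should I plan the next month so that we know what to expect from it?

Aim to learn three things: the enzyme's working pH and temperature, its sugar preferences, and whether it tolerates hydrolysate. Your 6 mg is plenty, as an assay usually takes a microgram or less. Freeze small aliquots at −80 °C and reserve half for the application.

In week one, get one assay reproducible. Start with 0.3 mM DCIP and 30 mM lactose in 50 mM sodium acetate, pH 4.5, at 30 °C. Follow the fall at 520 nm, using an extinction coefficient of 6.8 per mM per cm. Adjust the enzyme to give 0.02 to 0.1 absorbance units per minute, check that doubling it doubles the rate, and run blanks without enzyme and without sugar.

In week two, measure activity from pH 3 to 7. Repeat with 20 µM cytochrome c, following the rise at 550 nm (19.6 per mM per cm). DCIP mainly reports on the flavin domain, while cytochrome c also needs the heme domain, so losing only that activity over time suggests proteolytic cleavage. Also incubate enzyme at your intended process pH and temperature, and assay it after 1, 4 and 24 hours.

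Use week three for kinetics, with eight concentrations in triplicate. Try 0.01 to 5 mM cellobiose and 0.1 to 50 mM lactose, then the longer sugars over the cellobiose range. Fit initial rates directly to the Michaelis-Menten equation, adding substrate inhibition if rates fall at the top. If time runs short, drop the longer sugars.

Spend week four on activity in 1, 10 and 50% clarified, pH-adjusted hydrolysate spiked with cellobiose. Blanks without enzyme matter here, because phenolics can reduce both acceptors. Measure the hydrolysate's own cellobiose too, since cellulase cocktails rich in beta-glucosidase leave mostly glucose, a poor substrate for Trametes CDH. Oxygen is a slow acceptor, so order laccase and a mediator such as ABTS now for the conversion trials.

If the hydrolysate also contains longer chains, these may be consumed first even when the separate kcat/Km values are similar. That may not hold for your enzyme, so include a trial with equimolar cellobiose, cellotriose and cellotetraose together, using your laccase and mediator. Follow each sugar and its acid by HPLC at about 1, 3, 7 and 24 hours. The early samples matter most, because complete conversion hides preferences.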